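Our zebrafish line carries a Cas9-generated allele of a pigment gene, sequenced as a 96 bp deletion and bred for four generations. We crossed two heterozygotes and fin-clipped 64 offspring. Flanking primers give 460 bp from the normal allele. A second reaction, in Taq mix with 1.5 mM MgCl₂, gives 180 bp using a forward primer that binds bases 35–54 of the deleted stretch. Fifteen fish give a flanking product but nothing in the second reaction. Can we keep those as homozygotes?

A PCR band arises when two primers anneal facing each other and polymerase extends both. An allele escapes amplification only if at least one primer fails on it.

With an indel of a base or a few, most of a wild-type primer's binding site survives. At 1.5 mM MgCl₂, Taq can extend the imperfectly paired primer, making a homozygous mutant appear to carry wild type. Such alleles call for testing hotter annealing and reduced magnesium, around 0.8–1.0 mM. Laboratories differ on whether temperature alone works, so you would check both on known mutants.

Here, all twenty bases of the forward primer's site lie within the deletion. The mutant chromosome offers no remnant to misprime on. The fish also inherited one defined allele, so there is no mixture of fresh indels to consider. The ordinary reaction therefore answers the question, and you can proceed as usual.

1. Run both reactions under your existing conditions, including wild-type DNA, a heterozygous parent and water. Both DNA controls should give the 180 bp band, and water should give nothing.
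2. Calculate the mutant flanking product as 460 − 96 = 364 bp. A 2% agarose gel separates it readily from 460 bp.
3. Score fish with only the 460 bp flanking band, plus the 180 bp product, as wild type.
4. Score fish with both flanking bands, plus the 180 bp product, as heterozygous.
5. Score fish with only the 364 bp band and no 180 bp product as homozygous mutants.
6. Repeat any sample that lacks a flanking product or whose two reactions disagree, because a failed tube also looks blank.

A heterozygous cross predicts one quarter homozygotes, or about sixteen of 64, which fits your count. Keep the fifteen fish once you have confirmed that their flanking product is the shorter one.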